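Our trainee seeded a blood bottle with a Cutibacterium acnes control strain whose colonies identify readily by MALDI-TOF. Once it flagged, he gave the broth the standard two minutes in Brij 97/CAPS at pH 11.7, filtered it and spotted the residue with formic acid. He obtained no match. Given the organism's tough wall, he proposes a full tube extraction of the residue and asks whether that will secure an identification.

There may be nothing left to extract. Despite that wall, C. acnes reportedly lyses in this buffer and is lost through the membrane, as Neisseria meningitidis often is. Tolerance has to be measured for each organism, especially as other laboratories' results are mixed.

He should halve a blood-free suspension, treat one half with buffer and one with saline, and filter both. He should then compare spectra and microscopic counts of retained cells. A low buffer-to-saline ratio calls for different lysis chemistry. Until that is validated, he should identify colonies grown anaerobically from untreated broth.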